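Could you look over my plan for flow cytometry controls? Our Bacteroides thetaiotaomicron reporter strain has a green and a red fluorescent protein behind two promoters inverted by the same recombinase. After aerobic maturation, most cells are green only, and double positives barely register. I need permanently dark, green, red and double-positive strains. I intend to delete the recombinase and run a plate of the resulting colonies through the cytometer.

Expect that plate to be mostly green, because deletion freezes the states already present. Keep one markerless deletant and give it the recombinase on a replicating plasmid, which can even out the orientations. Grow it under selection until PCR shows plenty of both orientations at each promoter. Then passage separate cultures without antibiotic and take the drug-sensitive clones to the cytometer. Losing the plasmid fixes their new colours. Verify plasmid loss and stable orientations by PCR. This rebalancing is known for only one recombinase, so let your first batch determine how many clones you screen.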